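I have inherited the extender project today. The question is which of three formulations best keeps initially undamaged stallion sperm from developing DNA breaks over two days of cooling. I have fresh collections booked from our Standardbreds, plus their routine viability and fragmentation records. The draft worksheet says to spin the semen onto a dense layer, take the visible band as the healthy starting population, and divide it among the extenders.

I should load the semen in 30% iodixanol, between 40% and 20%, and start the storage experiment with the 20%/30% band. The worksheet assumes that floating means healthy, but even dead and fragmented sperm float on 40%. I would be carrying old damage into every tube, where it could obscure the new damage I want to measure. At about 30%, or 1.163 g/ml, most of those cells go down while the intact ones go up.

So I'll extend gel-free semen 1:1, then add an equal volume of 60% stock. Each tube gets 2 ml of cushion, 2 ml of that mixture and 2 ml of 20%, followed by 1,000 × g for 20 minutes at room temperature. I won't be tempted by the surface band, which has little fragmentation but is largely malformed.

I should budget for losing around half my cells, and more from the poorer donors. These densities come from one laboratory and few animals, so I'll first assay every band against raw semen. Then I can rank the extenders by the rise in fragmentation from a measured, low baseline.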